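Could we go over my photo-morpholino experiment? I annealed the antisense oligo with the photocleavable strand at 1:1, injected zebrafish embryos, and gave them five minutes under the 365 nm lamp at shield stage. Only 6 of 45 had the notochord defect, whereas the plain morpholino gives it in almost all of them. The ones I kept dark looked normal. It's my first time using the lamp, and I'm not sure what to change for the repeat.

Too little UV is my first guess. The normal dark embryos suggest that caging works, and the plain morpholino validates the target, but five minutes can deliver very different doses depending on the lamp and distance.

For the repeat, split one injected clutch and try 5, 10, 20 and 30 minutes. Warm up the lamp if it uses a bulb, fix it a few centimeters above the dish, remove the lid, and keep the embryos in one layer in shallow medium without methylene blue. Put foil underneath, swirl occasionally and watch the temperature. Include uninjected embryos at each exposure, plus dark and plain morpholino controls at the same antisense dose.

The other strong possibility is that shield is too late, because protein made before uncaging remains. This matters for ntl, for example, which is expressed before gastrulation. Run the same exposures at about 2 to 3 hours after fertilization too. If early exposure works and shield doesn't, the lamp is fine and you need to uncage sooner.

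If neither works, irradiate a drop of the duplex before injecting it. A strong phenotype then means too little light reaches the oligo in embryos, so try a compound microscope's DAPI channel, starting with tens of seconds. No phenotype suggests a weak lamp or too little antisense in the annealed mix.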